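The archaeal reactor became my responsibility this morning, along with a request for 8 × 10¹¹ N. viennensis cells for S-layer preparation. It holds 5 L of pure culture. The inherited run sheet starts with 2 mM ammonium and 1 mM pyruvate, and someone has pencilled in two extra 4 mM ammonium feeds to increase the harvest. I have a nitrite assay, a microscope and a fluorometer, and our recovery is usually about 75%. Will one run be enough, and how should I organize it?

Those feeds bring ammonium to 10 mM, so the first thing to fix is the pyruvate. Carbon comes from CO2, but pyruvate mops up the cells' peroxide and is destroyed doing so. If I follow the sheet, growth may end early while nitrite rises to its expected value, and I would discover the shortfall only at harvest.

1. I will supply at least half as much pyruvate as cumulative ammonium. That means 1 mM initially and 2 mM with each feed, totalling 5 mM. I will watch for bacterial contaminants, which benefit from it.
2. I will hold pH at 7.5 and sparge with 0.5% CO2, since plain air can strip CO2 and slow growth.
3. During early growth, I will calculate yield as the change in cell density over the change in nitrite. It should be roughly 3–3.5 × 10⁷ cells/mL per mM.
4. I will keep measuring cells after both feeds. Extracted DNA on the fluorometer can speed this up once I calibrate it against qPCR. These checks matter because support for the ratio is thin, and its exact minimum is unsettled.
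5. Should cells plateau while nitrite increases, I will check my additions, restore the pyruvate ratio immediately, and count again to confirm recovery. Waiting for oxidation to slow would be too late.
6. I will calculate harvest volume as cells required ÷ (measured density × recovery). If I reach 3 × 10⁸ per mL, that is 8 × 10¹¹ ÷ (3 × 10⁸ × 0.75), or about 3.6 L.

If pyruvate additions get missed and I cannot count before harvesting, I will budget on my last measured density. At 1.5 × 10⁸ per mL, for example, I would need about 7 L and therefore a second run. With pyruvate in both feeds, one should suffice.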